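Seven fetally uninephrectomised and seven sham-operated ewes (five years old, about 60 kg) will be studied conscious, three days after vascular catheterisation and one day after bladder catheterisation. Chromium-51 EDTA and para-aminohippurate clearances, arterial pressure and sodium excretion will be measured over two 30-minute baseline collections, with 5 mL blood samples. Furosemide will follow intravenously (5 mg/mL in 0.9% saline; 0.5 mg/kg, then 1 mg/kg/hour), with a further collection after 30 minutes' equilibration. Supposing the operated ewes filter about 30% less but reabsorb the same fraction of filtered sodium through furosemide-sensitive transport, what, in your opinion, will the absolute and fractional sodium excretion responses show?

Furosemide inhibits sodium-potassium-chloride cotransport in the thick ascending limb, so the extra sodium excreted depends on the filtered load and the fraction normally recovered by that route. With similar plasma sodium, the operated ewes filter about 30% less sodium, and the furosemide-sensitive fraction is stipulated to be equal. The bolus and infusion should give substantial inhibition in both groups.

Because treatment always follows baseline, it is worth asking whether the vehicle, sampling or elapsed time could account for the response. A 60 kg ewe receives a 6 mL bolus and then 12 mL per hour, which supplies under 3 mmol of sodium in the first hour. A loop diuretic in an animal this size should drive out roughly 1 to 2 mmol every minute. Several 5 mL samples remove less than 1% of a blood volume of roughly 4 litres. Drift over about two hours in conscious animals might move fractional excretion by a fraction of a percentage point, whereas furosemide should raise it by many points. Both groups also undergo the same procedures. These influences are far too small to change the comparison.

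The arithmetic is then straightforward. For illustration, filtration rates of 100 and 70 mL/min at a plasma sodium of 145 mmol/L give filtered loads of about 14.5 and 10.2 mmol/min. If furosemide causes an additional 10% of each load to be excreted, sodium output rises by about 1.45 mmol/min in the sham ewes and 1.0 mmol/min in the operated ewes. Dividing by filtered load removes that difference.

I expect a brisk natriuresis in both groups. The rise in absolute sodium excretion will be roughly 30% smaller in the uninephrectomised ewes, while the rise in fractional excretion will be about the same, reflecting reduced filtration with proportionally preserved furosemide-sensitive reabsorption.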